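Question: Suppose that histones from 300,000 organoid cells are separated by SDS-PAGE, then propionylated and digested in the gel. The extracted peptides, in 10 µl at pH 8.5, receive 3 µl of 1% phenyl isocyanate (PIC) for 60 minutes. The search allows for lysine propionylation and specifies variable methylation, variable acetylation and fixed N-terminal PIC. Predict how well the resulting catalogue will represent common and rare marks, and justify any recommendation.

Model answer: The labeling conditions were developed for one kind of preparation and are being used on another. A reagent excess is only adequate relative to everything that reacts with it, so a change of sample history can leave some analyte unconverted.

In this case, conditions for in-solution digests are applied to gel extracts, and an appreciable share of the peptides will stay unlabeled. Consumption of PIC by gel residues is a possible but untested explanation. Common marks should still appear, whereas rare ones may drop below detection. Because the search assumes that every peptide is labeled, the catalogue will look sound while potentially understating the variety of marks.

Gel extracts call for five times the reagent and half again the time, and a longer incubation alone cannot be assumed sufficient. Working in a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile to the 10 µl, giving about 105 mM, and incubate for 90 minutes at 37 °C. Verify this on expendable gel-processed material, with PIC set as variable so that unlabeled peptides can be seen.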